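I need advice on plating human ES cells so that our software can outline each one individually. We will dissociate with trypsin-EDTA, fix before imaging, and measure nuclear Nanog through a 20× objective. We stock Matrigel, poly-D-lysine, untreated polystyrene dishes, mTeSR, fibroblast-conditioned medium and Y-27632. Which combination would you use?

You can forget phototoxicity, since the cells will already be fixed. The difficulty is that you need cells to hold on to a surface while letting go of each other. Both behaviours depend on several culture conditions at once, so ingredients chosen separately can defeat you. Here, Matrigel with conditioned medium retains colonies at 10 µM inhibitor, merging your outlines, while untreated plastic with mTeSR leaves you without attached cells.

Use untreated polystyrene, conditioned medium and continuous 10 µM Y-27632. In that combination, sparse human ES cells attach and self-renew mostly apart. Blocking ROCK weakens their myosin II-dependent junctions, and the medium probably contributes attachment factors. Seed about 10,000 cells/cm², include the inhibitor at every feed, and fix on day two or three, ahead of the small clusters that appear by day five. Stain a spare dish for Oct3/4 and E-cadherin, and check that few Oct3/4-positive cells have lines of E-cadherin at shared borders compared with a colony control.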